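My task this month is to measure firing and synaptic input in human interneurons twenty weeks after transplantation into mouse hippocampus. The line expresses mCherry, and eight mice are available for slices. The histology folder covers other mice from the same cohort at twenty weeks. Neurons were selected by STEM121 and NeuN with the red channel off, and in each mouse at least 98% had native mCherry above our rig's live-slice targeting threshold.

Ordinarily I would patch red cells and let them stand for the grafted neurons, which goes wrong if the reporter has been silenced during differentiation. Mature neurons can then drop out of view, making the graft seem less excitable and less connected than it is.

That requires a pool of invisible human neurons, and the histology shows that we have almost none. The cells were identified without mCherry, at the age I will record, and judged by the unamplified signal I will see. Even if the remaining 2% all behaved differently, they could shift a proportion by no more than two percentage points. I'll go ahead with fluorescence targeting.

1. I'll cut acute slices through each graft, keeping solutions, recovery time and recording temperature constant so that the mice are comparable.

2. I'll choose healthy red cells across the range of brightness, both near the injection site and among host cells, and log their positions.

3. I'll fix limits for access resistance and recording stability beforehand, then apply them to every cell.

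4. In current clamp, I'll measure resting potential and input resistance, then deliver increasing current steps to classify firing as absent, single or repetitive.

5. In voltage clamp, I'll record spontaneous currents for the same duration in each cell and detect events with one set of criteria.

6. I'll recover the biocytin fills and confirm that the recorded cells are human neurons.

7. I'll calculate the proportions with repetitive firing and synaptic input for each mouse, then report means and uncertainty with the mouse as the unit.

The write-up can treat these as estimates for the grafted neurons, citing the existing counts in a sentence. I'll describe the currents simply as synaptic input, since they could come from either host or graft.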